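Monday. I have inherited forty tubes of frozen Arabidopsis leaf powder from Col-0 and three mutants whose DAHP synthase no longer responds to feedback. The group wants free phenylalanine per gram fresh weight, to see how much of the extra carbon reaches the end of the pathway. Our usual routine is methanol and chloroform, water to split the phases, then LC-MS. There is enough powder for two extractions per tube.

A phenylalanine peak contains what the leaf held plus whatever formed during preparation. These mutants may hold a hundred times the normal arogenate, and our water step would turn about half into phenylalanine. Col-0 has little, so I could overstate the difference severalfold. Spiking labelled phenylalanine would only reveal losses.

The essential change is to keep everything alkaline from the phase split onward. To each 175 µL of cleared extract I'll add 75 µL chloroform and 135 µL cold 1% 2-amino-2-methyl-1-propanol, pH 10. After vortexing and spinning, I'll freeze-dry the upper phase and dissolve it in 100 µL of 80% methanol with 1 mM NaOH.

Arogenate also converts in the instrument, so I need zwitterionic HILIC to separate them. I expect two peaks at m/z 164.071 in negative mode. The one matching my phenylalanine standard counts, and the later one reports arogenate. Fragmentation won't distinguish them.

I'll put the spare powder through water, without NaOH. If phenylalanine rises while arogenate falls, I have confirmed conversion in our own material.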